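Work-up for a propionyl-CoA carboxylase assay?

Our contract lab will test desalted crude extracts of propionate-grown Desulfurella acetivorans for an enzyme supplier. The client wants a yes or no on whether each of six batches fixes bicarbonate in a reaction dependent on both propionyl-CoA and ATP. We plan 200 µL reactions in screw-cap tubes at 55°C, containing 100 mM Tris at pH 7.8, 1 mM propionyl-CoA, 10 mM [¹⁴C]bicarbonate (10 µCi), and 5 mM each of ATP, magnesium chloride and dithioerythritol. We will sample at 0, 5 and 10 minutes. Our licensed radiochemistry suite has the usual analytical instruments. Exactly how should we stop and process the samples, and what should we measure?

The client's claim concerns substrate-dependent fixation, which does not require identifying the product. Crude extract may convert methylmalonyl-CoA to succinyl-CoA or hydrolyse either thioester, but the label remains in nonvolatile, acid-stable compounds under a mild work-up. Chromatography would add little to this verdict.

The strongest objection is that Desulfurella has other routes for fixing carbon dioxide. However, desalting removes most of their substrates, and dithioerythritol is too weak a reductant to drive ferredoxin-dependent carboxylation appreciably. Residual fixation supported by ATP alone would appear without propionyl-CoA, while exchange supported by the thioester or its contaminants alone would appear without ATP. The two omissions that define the client's question cover both.

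Tris adjusted at room temperature will fall to about pH 7 at 55°C, and some label will enter the headspace. That affects absolute rates but should not reverse a yes or no in matched, capped tubes. Any Tris carbamate decomposes in acid, and ten minutes is too short for serious chemical loss of ATP or thioester.

Sensitivity is ample. Each reaction contains 2 µmol of bicarbonate at about 11,100 dpm per nmol, so converting just 1% of the propionyl-CoA gives roughly 5,500 dpm per 50 µL. That aliquot also contains 5.5 million dpm of substrate, which acidification and drying remove. Nonvolatile impurities in the label will show at time zero.

At each time, stop 50 µL in 50 µL of 10% trichloroacetic acid in the radiochemical hood. Centrifuge, dry 80 µL of supernatant under nitrogen at room temperature with carbon dioxide trapping, redissolve in water, add scintillant and measure acid-stable dpm. Report yes when counts rise with time clearly above both matched controls, one lacking propionyl-CoA and one lacking ATP. I am confident this standard work-up suffices.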